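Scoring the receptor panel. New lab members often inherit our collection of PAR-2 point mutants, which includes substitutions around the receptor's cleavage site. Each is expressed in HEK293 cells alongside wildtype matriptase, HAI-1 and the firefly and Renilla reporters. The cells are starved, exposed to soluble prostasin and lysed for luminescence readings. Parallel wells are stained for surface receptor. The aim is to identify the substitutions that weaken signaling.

Keep using soluble prostasin, and score the panel in the normal way.

1. Confirm the matriptase construct on the plate map. Added prostasin misleads with zymogen-locked matriptase such as R614Q, which appears silent yet signals when active, membrane-anchored prostasin is coexpressed. Our substitutions are all in the receptor and the matriptase is wildtype, so that concern does not apply.
2. Give every receptor the same dose for the same time, because unequal exposure would distort the ranking.
3. Include wildtype PAR-2 on each plate, with buffer and no-matriptase wells for every receptor. These show that the stimulus works and reveal shifts in baseline.
4. Calculate firefly/Renilla to correct for transfection efficiency. Divide by the no-matriptase value for the same receptor and treatment to isolate the matriptase-dependent response.
5. Compare each mutant's increase over buffer with that of wildtype PAR-2 across independent transfections, since induction can be modest.
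6. Check the staining, because poor surface delivery also lowers signal. Report a reproducibly unresponsive receptor with normal surface levels as defective in this pathway.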